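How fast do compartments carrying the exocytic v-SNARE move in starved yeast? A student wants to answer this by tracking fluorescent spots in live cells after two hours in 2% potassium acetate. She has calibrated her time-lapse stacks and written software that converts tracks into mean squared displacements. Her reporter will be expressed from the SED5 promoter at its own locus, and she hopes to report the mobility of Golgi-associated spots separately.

Most people would first track GFP-Snc1. However, displacements require detectable spots, and spot contrast equals local fluorescence minus the surrounding diffuse signal. Weakly expressed Snc1 loses that contrast in almost every starved cell, so any tracks would represent rare exceptions. Snc2 retains it, so track GFP-Snc2.

Likewise, assigning tracks to the Golgi requires a marker that stays attached. Starvation can release peripheral proteins, so use membrane-spanning Drs2-3xmCherry, verify its overlap with Snc2, and then calculate displacements. The paralog difference is unexplained and known from one background, so compare both in yours.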